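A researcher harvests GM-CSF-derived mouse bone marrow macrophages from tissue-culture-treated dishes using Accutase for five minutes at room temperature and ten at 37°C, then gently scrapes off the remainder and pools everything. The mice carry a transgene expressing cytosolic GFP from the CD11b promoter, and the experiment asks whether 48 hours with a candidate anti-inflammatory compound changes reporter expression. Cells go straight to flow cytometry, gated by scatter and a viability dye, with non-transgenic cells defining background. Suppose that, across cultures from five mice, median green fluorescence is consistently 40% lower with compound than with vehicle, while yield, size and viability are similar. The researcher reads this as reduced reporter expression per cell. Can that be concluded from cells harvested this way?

If the compound lowers reporter expression, you would expect what you describe: similar numbers of similarly sized, viable cells, each less green. The question is whether harvesting could produce that pattern from cultures containing equal amounts of GFP per cell.

Accutase can cleave surface proteins, which would deserve attention if you were staining CD11b with an antibody. Here, though, CD11b supplies only the promoter. The GFP is in the cytosol, where the enzymes cannot reach it in an intact cell. Fifteen minutes of detachment is also too short for a change in transcription to have much effect on a protein that normally persists for many hours.

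Selective recovery is another possibility. GM-CSF cultures contain cells of differing adherence, and a compound that altered attachment could change which ones the enzyme releases. However, you scrape off the remainder and pool everything, and the yields are similar, so there is little room for a large, bright population to be left behind in one arm.

Scraping itself could let GFP leak out, particularly if treated cells cling more tightly. Cells that remain torn are removed by the viability gate, although some could reseal and pass it. To lower the median by 40%, a large share of treated cells would have to lose much of their soluble protein and then recover, in cultures from all five mice, without noticeably affecting size, yield or death. That is a poor explanation for the outcome of gentle scraping after enzymatic loosening.

Smaller cells could hold less GFP without any specific regulation, but the sizes are similar. Macrophages also autofluoresce, but your non-transgenic cells show how much that contributes, and an unchanged background would make the measured percentage drop an underestimate of the drop in GFP.

So yes, with those results you can reasonably conclude that the compound reduces reporter expression per cell in the harvested population. That is a statement about GFP level, which need not mirror surface CD11b or identify the mechanism. The harvesting method can stay as it is.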